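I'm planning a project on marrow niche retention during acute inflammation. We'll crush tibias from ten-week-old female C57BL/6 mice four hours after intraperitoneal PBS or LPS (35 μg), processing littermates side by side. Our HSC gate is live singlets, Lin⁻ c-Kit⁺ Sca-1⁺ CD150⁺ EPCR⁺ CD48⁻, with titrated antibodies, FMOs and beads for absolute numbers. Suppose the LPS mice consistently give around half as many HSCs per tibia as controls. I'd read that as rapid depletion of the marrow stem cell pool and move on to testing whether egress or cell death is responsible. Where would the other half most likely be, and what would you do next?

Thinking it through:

Before looking for the missing half, I'd ask whether a stem cell that stayed put would still land in your gate. Four hours is short for losing half of a largely quiescent pool, but ample for changing surface proteins.

Recovery doesn't worry me much, since you're crushing littermate bones side by side, and beads remove the distortion in frequencies caused by neutrophils leaving. The familiar LPS problem is Sca-1 induction, but that pulls extra cells into the gate, so it goes the wrong way. CD48 could rise with activation, though I'd expect little so early, and CD150 should hold reasonably well. Some c-Kit dimming is plausible, but HSCs start bright and you'd see that population sliding toward the boundary.

EPCR is harder to dismiss. Its ectodomain is cleaved by ADAM17, which inflammatory signals such as LPS and TNF activate quickly. Thrombin signaling through PAR1 also promotes EPCR shedding, and endotoxin triggers coagulation. So your treatment could strip a marker you require for counting, and neither titration nor FMOs would reveal it. EPCR also contributes to marrow retention, so shedding could accompany some real egress, but a cell can lose its staining well before it goes anywhere.

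I think it's more likely than not that most of the other half is still in the tibia, and in your tube, now EPCR low or negative. Next I'd regate the same files without EPCR, using a generous c-Kit boundary, and compare absolute CD150⁺ CD48⁻ LSK counts and their EPCR intensity. Preserved totals with a downward EPCR shift would favor marker loss. Because Sca-1 induction can pad those totals, I'd confirm by competitively transplanting equal tibia fractions of unsorted marrow from each group. I'd pursue egress or death only if the deficit survives counting independently of EPCR.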